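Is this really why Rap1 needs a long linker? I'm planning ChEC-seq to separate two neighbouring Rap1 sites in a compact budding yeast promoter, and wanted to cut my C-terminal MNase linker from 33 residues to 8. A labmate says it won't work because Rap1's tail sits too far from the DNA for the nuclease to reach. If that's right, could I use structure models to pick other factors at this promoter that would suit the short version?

That explanation is only a possibility. Bench experience does say to expect no detectable Rap1 cleavage with 8 residues, but the fusion might instead be unstable or faulty. So don't choose factors by modelled distance.

Abf1 and Reb1 tolerate shortening, with essentially unchanged patterns. For anything else, first compare DNA from sequence-verified short-linker, long-linker and free MNase strains on a gel, before and 2.5 minutes after calcium. Adopt the short fusion only if it smears more than free MNase. For your two Rap1 sites, keep the 33-residue linker.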